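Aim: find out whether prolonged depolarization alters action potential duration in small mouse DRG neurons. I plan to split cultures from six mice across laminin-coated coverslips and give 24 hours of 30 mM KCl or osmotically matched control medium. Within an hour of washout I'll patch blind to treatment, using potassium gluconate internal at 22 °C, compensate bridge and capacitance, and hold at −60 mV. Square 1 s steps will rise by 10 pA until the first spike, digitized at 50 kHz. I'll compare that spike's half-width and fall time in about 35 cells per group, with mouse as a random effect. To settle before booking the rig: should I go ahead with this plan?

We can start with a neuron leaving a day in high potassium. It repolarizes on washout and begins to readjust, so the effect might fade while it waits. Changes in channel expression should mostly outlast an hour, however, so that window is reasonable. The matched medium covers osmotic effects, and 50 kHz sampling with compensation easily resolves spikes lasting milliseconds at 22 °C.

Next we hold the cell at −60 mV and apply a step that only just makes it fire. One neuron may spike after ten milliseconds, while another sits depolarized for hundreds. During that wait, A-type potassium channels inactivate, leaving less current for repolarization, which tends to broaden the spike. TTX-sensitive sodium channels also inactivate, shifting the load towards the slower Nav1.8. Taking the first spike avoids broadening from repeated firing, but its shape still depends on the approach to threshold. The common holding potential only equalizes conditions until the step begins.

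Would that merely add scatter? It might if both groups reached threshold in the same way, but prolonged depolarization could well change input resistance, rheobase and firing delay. So we should ask whether the measurement would still answer your question. It would, because each cell starts at −60 mV and is driven just to its own threshold. The width of that spike is a standard measure of duration, and you are not trying to assign a change to a particular channel. The traces will also show the latencies if we want them.

Where this protocol can mislead is in judging excitability. A cell with reduced sodium current may still fire once to an abrupt step while failing to fire on ramps or repeatedly. Your outcomes are half-width and fall time, however, so one spike per cell is all we need.

I would book the rig and run the plan as written, blind to treatment and with mouse as a random effect.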